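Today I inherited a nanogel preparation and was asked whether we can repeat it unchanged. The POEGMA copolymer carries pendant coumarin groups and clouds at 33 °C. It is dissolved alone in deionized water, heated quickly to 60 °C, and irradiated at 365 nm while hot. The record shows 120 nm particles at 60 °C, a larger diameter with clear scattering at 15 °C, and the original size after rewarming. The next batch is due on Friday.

A hasty verdict would reject this batch just because it was collapsed from water. That worry applies when a small dithiol and amine must reach acrylates inside collapsed chains, and the remedy there is dripping everything together from THF into hot water. Here the coumarins are attached to the chains and dimerize under light, so no reagent has to get in. The reversible swelling also shows that the network holds. I will dissolve, heat and irradiate exactly as before, then repeat the routine cooling check.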